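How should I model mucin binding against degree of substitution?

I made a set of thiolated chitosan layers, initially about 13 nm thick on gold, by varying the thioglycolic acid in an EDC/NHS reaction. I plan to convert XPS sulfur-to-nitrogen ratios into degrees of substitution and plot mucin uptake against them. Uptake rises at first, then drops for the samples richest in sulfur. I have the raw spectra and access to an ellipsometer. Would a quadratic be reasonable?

Hold off on the fit, because your highest-sulfur points may no longer be complete chitosan layers. At high concentration, a small thiol seems able to displace the adsorbed polymer and attach to gold. Your downturn could then reflect missing coating.

Decide which samples belong on the plot this way.

First, make matching films treated with buffer alone, EDC/NHS alone and thiol alone. Check that each full reaction mixture sits around pH 6.5, since your acid could otherwise dissolve the chitosan.

Second, measure dry thickness on samples that have not seen mucin, and quantify their spectra with Au 4f left in. This matters most. Thickness below the buffer control means lost material, and growing gold signal alongside it points to detachment. A shortfall against only the EDC/NHS control can come from fewer adducts.

Third, fit the sulfur region with doublets near 162 eV for gold thiolate, 164 eV for thiol or disulfide, and 168–169 eV for oxidized sulfur or leftover MES.

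Fourth, drop every condition with thinning or thiolate from the substitution plot, and report it as damaged. A clean 162 eV region is no guarantee, as the layer starts leaving before that signal shows. Nor can you subtract thiolate and keep the point, because you do not know what the rest is attached to.

Fifth, plot uptake for the remaining samples against total sulfur times the 164 eV area fraction. Avoid dividing by nitrogen, which EDC/NHS raises on its own. For future batches, use the lowest concentration at which this corrected sulfur plateaus.

Finally, incubate that coating under your assay conditions without mucin, and confirm that thickness and thiol signal hold.

The mechanism has been inferred rather than seen, but you can test its relevance here. If the downturn occurs only in thinned samples with elevated gold, it gives you no grounds for claiming an optimal degree of substitution.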